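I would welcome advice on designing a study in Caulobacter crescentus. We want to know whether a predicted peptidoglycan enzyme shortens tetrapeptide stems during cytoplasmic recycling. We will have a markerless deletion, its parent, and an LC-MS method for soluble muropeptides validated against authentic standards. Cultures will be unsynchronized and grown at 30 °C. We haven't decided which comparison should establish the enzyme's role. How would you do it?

Misidentified peaks would be most people's first concern, but your authentic standards cover that.

I would think instead about where the analytes originate. When one compartment lives on another's leftovers, its contents mirror the donor, and a change in the donor can be blamed on the recipient.

Soluble anhydromuropeptides are the wall's leftovers. In Acinetobacter baumannii, they shift toward tetrapeptide after loss of either the cytoplasmic L,D-carboxypeptidase or the periplasmic L,D-transpeptidase that puts tripeptide stems in the wall. I can't promise the same in Caulobacter, but relying on that shift could make a wall enzyme look like a recycling enzyme.

Build the study around distinguishing them. Compare muramidase-digested sacculi first, since depleted tripeptide stems and 3-3 cross-links would suggest that the fragments were already different when released. In the soluble extracts, measure UDP-MurNAc-tetrapeptide, which should rise if trimming fails and your organism reattaches the untrimmed peptide. Then confirm which transporter imports the fragments, starting with any AmpG homolog, and delete it in both strains. Analyze cells and supernatant again. A cytoplasmic role predicts that the anhydro-tetrapeptide difference will disappear once import stops.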